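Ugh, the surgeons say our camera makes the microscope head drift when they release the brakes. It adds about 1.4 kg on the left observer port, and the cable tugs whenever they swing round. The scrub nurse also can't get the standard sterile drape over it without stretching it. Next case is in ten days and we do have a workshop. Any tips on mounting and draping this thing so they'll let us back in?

The drift is almost certainly imbalance from 1.4 kg sitting off to one side, with cable drag adding to it. Both should be fixable in ten days.

1. Check the permitted accessory load with the manufacturer and involve clinical engineering now, since they will need to approve the mount.
2. Remove unused accessories and bring the camera close to the head, using a rear port or right-angle adapter if available. Have the workshop make a support bracket on existing accessory mounts, with captive screws and a safety tether.
3. Rebalance every axis with everything fitted. If lateral adjustment runs out, add an opposite counterweight within the load limit. If it is overweight, you need a lighter camera or a remote one coupled through an image guide.
4. Run a thin, flexible cable along the arm, with strain relief at the camera and a slack loop at each joint.
5. Ask the scrub nurse to choose a larger drape made for side observer tubes, with the correct objective cover, and order samples today. A separate sterile camera sleeve is the fallback if theatre approves. Round off sharp corners and keep vents clear.

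Book a draped rehearsal with a surgeon and the nurse by day seven. Release the brakes at their real working angles, then photograph the balance settings and cable route for the day.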